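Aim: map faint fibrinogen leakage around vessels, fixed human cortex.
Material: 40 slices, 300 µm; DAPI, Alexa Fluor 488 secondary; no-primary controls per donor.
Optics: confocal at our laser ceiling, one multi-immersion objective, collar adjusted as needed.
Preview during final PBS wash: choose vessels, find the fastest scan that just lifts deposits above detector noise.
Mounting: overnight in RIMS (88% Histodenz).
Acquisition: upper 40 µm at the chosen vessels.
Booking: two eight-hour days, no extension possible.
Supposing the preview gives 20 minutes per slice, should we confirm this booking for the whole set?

Forty slices at 20 minutes each take 13 hours 20 minutes, leaving 2 hours 40 minutes of the booking. That is four spare minutes per slice, including any loading and vessel relocation not already counted. The schedule works only if the scan chosen in PBS remains adequate after mounting.

The refractive index change is largely handled by the multi-immersion objective and its collar, and imaging only the upper 40 µm limits concerns about working distance and antibody penetration. Donor-matched no-primary controls help distinguish deposits from autofluorescence. None of these establishes that the dye will be equally bright in the two media. RIMS at this strength is a very concentrated solution of an iodinated compound, and an overnight soak carries a real risk of reducing Alexa Fluor 488 emission through quenching or other changes in the dye's environment. Clearing could recover some signal by reducing scatter, but that benefit is smallest near the surface, where you are imaging.

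Even modest dimming would matter, because the preview deliberately selects a scan that barely clears detector noise and the laser cannot go higher. More gain will not replace missing photons, so you would need longer dwell times or more averaging. For illustration, a 20% signal loss requires about 25% more scanning if photon noise dominates, and over 50% more if detector noise does. If the 20 minutes is mostly scanning, the set would then take roughly 17 to 21 hours. Keeping the original speed would instead risk recording faint leakage as absent.

Do not confirm on the PBS timing. First mount a few slices with faint deposits overnight in RIMS, then time an adequate acquisition at the previewed vessels, including handling. If that comes comfortably under 24 minutes per slice, confirm both days for all 40. If it does not, assign those days only the number of slices that fit, and leave the rest unmounted until you have a separate session.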